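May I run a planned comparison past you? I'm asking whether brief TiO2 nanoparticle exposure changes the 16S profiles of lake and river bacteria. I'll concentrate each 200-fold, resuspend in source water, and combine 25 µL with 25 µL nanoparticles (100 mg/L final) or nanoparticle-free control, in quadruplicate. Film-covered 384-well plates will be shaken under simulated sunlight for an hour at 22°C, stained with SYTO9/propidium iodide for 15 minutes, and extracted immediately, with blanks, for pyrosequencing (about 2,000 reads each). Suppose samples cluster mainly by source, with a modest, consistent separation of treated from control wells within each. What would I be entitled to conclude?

You could conclude that an hour with 100 mg/L TiO2 under simulated sunlight modestly changes the 16S profile recovered from both communities, while source remains the larger influence.

My first thought is whether an hour of illumination in tiny wells might shift the profiles by itself. It might, but your controls go through the same concentration, light, film, shaking and staining. Whatever those steps do alone happens to both groups, so it cannot account for a consistent separation between them. If the light makes the particles generate reactive oxygen species, that is part of the treatment effect you set out to test. So the assay conditions don't undermine the comparison.

Then is the separation believable at that depth? About 2,000 reads is adequate for shifts among abundant taxa, and seeing replicate wells separate in both waters argues against sampling noise. I'd support it with a permutation test of treatment, shuffling labels within source, and report the variance explained alongside the taxa that move most.

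As for wording, an hour allows little growth, and DNA from dead cells can still amplify. I'd therefore describe changes in the relative abundance of recovered sequences, and use the SYTO9/propidium iodide readings to speak to membrane damage. Your result would be an acute nanoparticle effect on the profiles of these two communities, at this dose and under this light.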